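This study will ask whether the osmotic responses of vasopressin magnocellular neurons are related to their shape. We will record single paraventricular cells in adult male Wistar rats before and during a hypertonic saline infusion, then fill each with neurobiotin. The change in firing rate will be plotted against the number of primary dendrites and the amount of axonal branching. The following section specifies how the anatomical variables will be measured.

Every process will be traced in full before it is named. Well-filled cells of this type can have about two to four axon-like processes arising from the soma or proximal dendrites. Accepting the first as the axon and treating the others as dendrites could distort both of our anatomical variables.

We will cut serial 70 μm sections and screen alternate ones outward with fluorescent streptavidin (1:1000) until labeling stops. A rostrocaudal span above 1.4 mm will define a good fill. All fluorescence imaging, including vasopressin and vesicular glutamate transporter 2 (vGluT2), will precede conversion.

Screened sections will receive biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex (1:100) for one hour, and then 0.05% diaminobenzidine with 0.01% hydrogen peroxide. Intervening sections will be freeze-thawed, peroxidase-labeled and developed with diaminobenzidine and glucose oxidase.

An observer unaware of the firing data will align sections on vessels, ventricles and tracts, trace at 100×, and distinguish four classes from ordinary dendrites:

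- Main axons, of which there may be two, pass laterally beyond the fornix and bend ventromedially toward the pituitary.
- Collaterals leave a main axon.
- Additional axon-like processes have their own origins and either extend far at constant width, branch extensively as fine beaded chains, or contain vGluT2. Strong, granular vasopressin staining will also be noted.
- Remaining short, finely beaded processes are ambiguous.

Cells with at least two qualifying origins traced without gaps will be recorded as having multiple axon-like processes, a term we use because these criteria do not establish separate true axons. A single qualifying origin will be recorded as one detected. With none, or without continuous tracing, the number will be unresolved.

We will report each fill's extent alongside its origins and branch points per class. Firing change will then be plotted against ordinary primary dendrite number and against branching in each class, with and without ambiguous processes.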